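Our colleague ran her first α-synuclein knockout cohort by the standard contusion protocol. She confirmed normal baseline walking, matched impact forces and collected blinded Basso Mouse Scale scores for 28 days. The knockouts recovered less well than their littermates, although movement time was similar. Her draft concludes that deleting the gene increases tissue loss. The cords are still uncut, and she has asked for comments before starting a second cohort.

The scoring was careful, but it cannot establish tissue loss. In this line, a deficit of a couple of points can accompany better axon preservation, probably because injury unmasks insufficient dopamine drive. Similar movement time does not exclude that.

The second cohort needs a D1/D5 agonist test. On days 7 and 14, she should score both genotypes immediately before and 15 minutes after SKF-81297 (1 mg/kg intraperitoneally), keeping her blinded raters. She should compare each animal's change, note who attains plantar stepping at 4 or above, and repeat a 10-minute movement recording with and without drug. Randomized vehicle groups would let her test the genotype-by-treatment interaction. Post-injection scores stay off the recovery curve.

If knockouts alone improve briefly without becoming more active, their stepping circuits probably survived. A null response would not confirm her draft, since dosing or other transmitters could explain it. The approach is only lightly tested, so low-scoring controls would strengthen it.

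Meanwhile, she should withhold the conclusion and count axons and neurons through roughly 600 µm either side of the epicentre, analysing the sexes separately.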